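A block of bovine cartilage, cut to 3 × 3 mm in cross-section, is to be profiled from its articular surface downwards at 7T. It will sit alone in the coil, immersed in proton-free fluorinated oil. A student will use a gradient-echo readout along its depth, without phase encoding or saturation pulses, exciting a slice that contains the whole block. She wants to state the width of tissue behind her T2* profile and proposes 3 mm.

Question 1. When does the planned width of a line scan understate the tissue sampled?

Answer. This happens in human gradient-echo scans at 7T when two vendor saturation slabs carve a line out of a larger body of tissue. The line is wider than the gap between them, and with no phase encoding, residual signal from either side is added into the profile.

Question 2. What fixes the width in the cartilage experiment?

Answer. The cut faces of the block fix it. The oil gives no proton signal, and there is no neighbouring tissue to suppress. Nothing depends on how sharp a slab edge is or how completely a slab saturates, because no slab is used. Summing across the slice collects signal from the block alone.

Question 3. How should the student proceed?

Answer. Her ordinary reading is right, since the sampled cross-section is that of the specimen. She should acquire the profile as planned and report a width of 3 mm.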